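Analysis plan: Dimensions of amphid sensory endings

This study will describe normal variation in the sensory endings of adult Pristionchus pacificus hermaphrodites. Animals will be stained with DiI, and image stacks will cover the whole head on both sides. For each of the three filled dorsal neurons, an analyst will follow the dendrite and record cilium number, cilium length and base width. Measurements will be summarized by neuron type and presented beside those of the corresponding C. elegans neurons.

Identities will be fixed before any ending is measured. ADL will be recognized by its branching axon, which reaches the nerve ring laterally without using the amphid commissure. The two filled cells ahead of it will be assigned, moving forward, as ASK and provisionally ADF. The anterior cell's outline will allow two cilia and an enlarged base.

We will not transfer the *C. elegans* sequence of ASK, ADL, ASI. Because putative ADF takes up dye here and ASI does not, that sequence would pair every neuron with the wrong counterpart.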